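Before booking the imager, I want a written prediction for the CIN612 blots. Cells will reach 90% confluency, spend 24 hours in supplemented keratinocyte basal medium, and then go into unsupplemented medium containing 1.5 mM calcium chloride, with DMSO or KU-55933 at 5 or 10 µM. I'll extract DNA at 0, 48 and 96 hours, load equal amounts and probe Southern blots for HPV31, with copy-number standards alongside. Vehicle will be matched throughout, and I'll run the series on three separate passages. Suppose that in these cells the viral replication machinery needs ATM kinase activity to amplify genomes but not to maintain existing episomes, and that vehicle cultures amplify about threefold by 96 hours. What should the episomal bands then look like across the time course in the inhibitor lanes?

Let's start with what a band measures. With equal DNA loaded, it tracks viral copies per cell. Maintenance keeps that number steady and amplification raises it, so removing only amplification should give us a flat line.

Now suppose we get that line, with good standards and vehicle lanes, yet draw the wrong conclusion. The step those controls can't see is differentiation. If KU-55933 stopped the cells responding to calcium, amplification would fail without ATM acting on viral replication at all. To explain a flat line, though, it would have to block differentiation almost completely. Confluence, growth factor withdrawal and calcium together give a strong stimulus, acting through calcium sensing, adhesion and Notch signalling, with no established need for ATM. These are also ordinary doses for inhibiting ATM in cells. A large block is therefore unlikely, and since we have assumed a direct requirement, it wouldn't change the predicted bands anyway. Blotting parallel lysates for involucrin or keratin 10 would settle the interpretation.

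Could the bands fade instead? That would take substantial episome loss, but maintenance is ATM-independent here and the cells are barely dividing, so we have little reason to expect it.

We should predict that the inhibitor lanes keep clear episomal bands at roughly their 0-hour intensity at both 48 and 96 hours, while vehicle rises about threefold. At 96 hours they should be about a third as strong as vehicle, with band positions unchanged. Both doses should look similar, with perhaps a slight residual rise at 5 µM.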